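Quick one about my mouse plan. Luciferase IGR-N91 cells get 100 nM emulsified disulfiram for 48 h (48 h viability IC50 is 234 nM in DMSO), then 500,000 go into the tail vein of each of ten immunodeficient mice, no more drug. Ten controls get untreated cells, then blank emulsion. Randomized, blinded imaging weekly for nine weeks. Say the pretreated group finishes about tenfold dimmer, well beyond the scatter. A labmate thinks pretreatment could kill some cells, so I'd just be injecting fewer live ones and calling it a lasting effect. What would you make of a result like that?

Let's put a size on your labmate's idea. If final signal scales roughly with live inoculum, tenfold dimmer requires about 90% of the injected cells to be dead. We're dosing at less than half the IC50, where ordinary dose-response slopes give roughly 70 to 85% of control viability. Even if we injected every dead cell, that buys us only about 1.2- to 1.4-fold. Washing away floaters and counting 500,000 live cells shrinks it further.

Could the emulsion be more potent than the DMSO stock? Possibly, but we'd need to go from mild inhibition to near-total killing, which should be obvious at harvest. Replating some leftover cells would reveal delayed death, and a dish given blank emulsion would cover the carrier, which the control cells never see. At this dilution, a large carrier effect is unlikely.

So we'd read the result as a real effect of pretreatment on the cells' later ability to produce tumours, too large for a smaller live inoculum to explain. Let's record viability at injection and image that day to document equal delivery. The weekly curves will then help us distinguish poorer establishment, seen as lower parallel log curves, from persistently slower growth, seen as shallower slopes.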